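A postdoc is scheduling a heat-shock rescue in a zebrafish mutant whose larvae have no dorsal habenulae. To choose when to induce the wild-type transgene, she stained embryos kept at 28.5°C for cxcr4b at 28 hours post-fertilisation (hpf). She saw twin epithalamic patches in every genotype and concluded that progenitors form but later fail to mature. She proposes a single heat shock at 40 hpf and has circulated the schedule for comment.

The schedule depends on progenitors being present, and this stain has not shown that. Pineal projection neurons produce twin cxcr4b patches at 28 hpf, before the habenulae contribute more than a few cells on the left. If the mutant never makes progenitors, induction at 40 hpf may come after the gene is needed, and a failed rescue would teach her little.

She should locate the defect first. This means repeating cxcr4b at roughly 36 hpf with HuC/D and nuclear counterstains, delineating the pineal in dorsal confocal sections, and judging the tissue on either side independently. Practically all siblings of equivalent stage should be positive there, which also tests a timing that has only modest support. Habenular brn3a at 48 hpf, distinguished from tectal signal, provides confirmation.

Normal habenular cxcr4b followed by weak brn3a would make a late induction reasonable to try. If both are missing while retina and tectum still stain, she should test a series of earlier heat shocks, since the markers alone cannot say exactly when the gene acts.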